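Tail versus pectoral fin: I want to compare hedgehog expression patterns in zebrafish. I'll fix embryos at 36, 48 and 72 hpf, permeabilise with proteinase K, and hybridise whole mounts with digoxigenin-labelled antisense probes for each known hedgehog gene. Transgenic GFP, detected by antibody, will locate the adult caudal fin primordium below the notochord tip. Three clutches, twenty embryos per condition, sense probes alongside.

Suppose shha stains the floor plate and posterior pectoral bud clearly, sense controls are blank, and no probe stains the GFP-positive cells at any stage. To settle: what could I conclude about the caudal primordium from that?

My first worry is the proteinase K. The tail margin is thin, so a digestion that suits the trunk could destroy the very tissue I want to score. But I am scoring cells that still stain for GFP, so they have survived. They could have lost some RNA while keeping protein, but explaining a blank that way requires nearly all of an abundant message to vanish at three stages while the small, superficial pectoral bud keeps its signal. That seems unlikely if the tail looks intact. Poor penetration is less plausible still in such thin tissue.

Next I ask what my positives validate. The floor plate and pectoral bud show that the shha probe works, but say nothing about the other probes, and blank sense controls only address background. I would check each against its known domain in the same embryos, such as floor plate for shhb, notochord for ihhb at an earlier stage if necessary, and cartilage for ihha. A probe that stains nowhere remains uninformative. Even a working probe can miss scarce transcripts, though expression comparable to the pectoral bud should show.

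I would conclude that the marked caudal primordium has no detectable shha at 36, 48 or 72 hpf, unlike the posterior pectoral bud, and extend that to each other gene whose probe works. That argues against a comparable local hedgehog source at these stages. It leaves open later expression and a response to ligand from the nearby notochord or floor plate, which I could test with ptch2 staining and Smoothened inhibition.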